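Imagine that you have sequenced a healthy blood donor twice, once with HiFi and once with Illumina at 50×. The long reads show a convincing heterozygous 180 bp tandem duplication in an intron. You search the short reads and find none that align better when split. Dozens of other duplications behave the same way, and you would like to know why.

Roughly three in four unsupported duplications have junctions that short reads could distinguish, yet hardly any accurate reads cross them. That estimate applies to isolated human variants, so test your donor before assuming identical copies.

Reconstruct each allele accurately from long reads. Among all read-length windows crossing a breakpoint, find the fraction that fits the duplication-edited reference better than the original. Then count real short reads matching the allele perfectly across that breakpoint. Under 0.3, the junction offers little information. From 0.5 upward, with fewer than five perfect reads, suspect the sequencing.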